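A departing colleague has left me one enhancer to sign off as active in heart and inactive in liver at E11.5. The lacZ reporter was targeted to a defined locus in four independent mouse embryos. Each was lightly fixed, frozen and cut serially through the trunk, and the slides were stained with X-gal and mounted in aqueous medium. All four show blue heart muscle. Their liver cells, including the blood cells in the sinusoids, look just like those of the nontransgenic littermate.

A heart-positive, liver-negative call at this age makes me ask how the liver was examined. When embryos are scored intact, liver staining can escape notice, probably because the organ is dark with blood and lies right under the heart. In that case I would want sections before accepting the negative, however clean the embryo looked.

These embryos, though, were stained and read as serial frozen sections. The inside of the liver was exposed to both substrate and microscope, and its cells cannot be confused with the heart above. The sinusoidal blood cells were examined as well. Nor was there any xylene to dissolve the product, because the tissue was frozen and the mountant was aqueous. Blue heart muscle in the same series shows that the reaction worked.

I can therefore read the slides at face value. Four agreeing embryos exceed the usual two for targeted integration. I will enter heart 4/4 and liver 0/4 at E11.5, give the method as X-gal on cryosections, and sign off the annotation without ordering further histology.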